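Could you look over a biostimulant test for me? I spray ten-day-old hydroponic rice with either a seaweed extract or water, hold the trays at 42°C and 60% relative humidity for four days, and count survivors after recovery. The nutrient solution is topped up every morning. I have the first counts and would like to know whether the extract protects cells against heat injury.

Repeat both treatments at 60% and near-saturated humidity. Over days of severe heat, shoots can transpire faster than submerged roots supply them and die of dehydration, so a spray that merely closes stomata could look protective. Expect more survivors in saturated air, despite the reduced evaporative cooling. After ten days of recovery, compare the extract's advantage at each humidity. An advantage that shrinks in saturated air implicates water retention, while any remainder suggests additional protection. Evidence comes from one cultivar and its mutant, so pilot durations in yours that leave some plants alive and some dead.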